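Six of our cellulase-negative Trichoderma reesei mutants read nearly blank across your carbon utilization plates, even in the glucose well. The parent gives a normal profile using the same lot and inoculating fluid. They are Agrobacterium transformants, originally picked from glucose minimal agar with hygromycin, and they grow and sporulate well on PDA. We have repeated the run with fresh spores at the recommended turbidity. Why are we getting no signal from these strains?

My best bet is that the mutants are auxotrophs. PDA supplies nutrients that defined wells may lack, and a strain unable to grow on minimal medium can score as cellulase-negative, so the screen concentrates even rare auxotrophs. Picking them from minimal agar doesn't rule this out. The original colonies may have been fed by untransformed hyphae and Agrobacterium on the plate, or supported by nutrient carryover or untransformed nuclei lost during purification.

Use single-spore cultures that are free of bacteria. Spot equal numbers of washed spores of the mutants and parent, well apart, on glucose minimal agar without hygromycin, with and without 0.1% yeast extract. Read after three to five days at 28 °C:

1. Growth only with yeast extract indicates a nutritional requirement. Test casamino acids, vitamins, and adenine plus uridine separately, then add the specific nutrient to the inoculating fluid. Use the lowest effective dose and check the no-carbon well, since supplements can act as carbon sources.
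2. Delayed growth on minimal agar suggests slow germination or growth. Inspect the glucose well for germ tubes, then read for up to seven days or use washed, pregerminated spores.
3. Normal growth on both points to low spore viability or sensitivity to the fluid. Compare colony counts on PDA before and after exposure, then adjust the inoculum by viable count or change the fluid.

If the plates remain blank, compare growth on individual carbon sources in supplemented minimal medium. Retest cellulase activity with the supplement too, before treating these as cellulase mutants. If growth and activity both return, the defect is probably just nutritional.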